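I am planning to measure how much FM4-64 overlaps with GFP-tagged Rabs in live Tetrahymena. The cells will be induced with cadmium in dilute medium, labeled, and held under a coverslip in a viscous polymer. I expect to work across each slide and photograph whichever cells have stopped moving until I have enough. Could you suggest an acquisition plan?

Intensity-based overlap is a share of the total dye, so an extra bright compartment lowers it if the Rab is absent there and can raise it if the Rab is present. Your preparation can produce such compartments. Mounted cells can develop apparent multivesicular phagosomes that take up FM4-64, and accepting every motionless cell risks treating them as endosomes. On limited, qualitative evidence, they affect more cells over time and are especially noticeable in polyethylene oxide.

Look at the dye channel, start promptly and log the minutes since mounting. Before rejecting anything, mount half of a labeled culture and keep half swimming. At about 10, 30 and 60 minutes, and at your longest imaging time, score 30–50 cells each on that slide and a new mount.

If the structures remain rare, sample normally. If both mounts show them equally often, examine unlabeled, uninduced and polymer-free cells before blaming the preparation. If only the older slide gains them, try changing slides sooner. Selecting cells with few or none has no proven accuracy benefit, so keep it as your fallback, with a preset rule, GFP hidden and rejections logged.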